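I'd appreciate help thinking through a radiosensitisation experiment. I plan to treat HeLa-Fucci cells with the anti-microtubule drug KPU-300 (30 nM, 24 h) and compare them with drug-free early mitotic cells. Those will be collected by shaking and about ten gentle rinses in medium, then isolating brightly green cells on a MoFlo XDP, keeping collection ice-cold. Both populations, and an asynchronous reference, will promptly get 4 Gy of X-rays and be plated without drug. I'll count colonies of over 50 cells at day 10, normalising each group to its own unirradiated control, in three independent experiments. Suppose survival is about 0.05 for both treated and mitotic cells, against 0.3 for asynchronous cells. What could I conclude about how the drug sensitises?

I'll start with the size of the effect. Survival of 0.3 corresponds to about 1.2 natural-log units of killing, and 0.05 to about 3.0. A 24-hour exposure covers roughly one HeLa cycle, enough for most cells to reach a mitotic block, and mitotic cells are well known to be this much more radiosensitive.

Could shaking and sorting have made the comparison cells artificially sensitive? Any killing from handling alone divides out against their own unirradiated control. To explain the whole gap, handling would have to make the surviving cells a further sixfold less likely to survive radiation. Gentle rinsing, a brief passage through the sorter and chilling might shift survival modestly, but I see no reason to expect anything near that.

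I also wonder whether the cells stay mitotic. Mitosis lasts roughly an hour, and collection and sorting could take as long, so warm cells would escape into G1. Keeping them ice-cold stalls that progression, and delivering 4 Gy typically takes only minutes. Shake-off selects rounded cells, while the green gate removes those that have degraded the geminin reporter late in mitosis. Even 5% contamination by cells surviving at 0.3 would contribute only about 0.015, which leaves the picture intact.

Finally, a long arrest will itself kill some cells. Normalisation accounts for that loss, provided enough are plated, although the result then describes the cells able to recover. At an illustrative plating efficiency of 10%, 20,000 irradiated cells would give about 100 colonies, which is quite workable.

I would conclude that accumulation in early mitosis is sufficient to account for KPU-300's radiosensitisation under these conditions, since drug-free cells at that stage are about equally sensitive. Matching survival at one dose cannot exclude a small additional effect, but these results give me no reason to invoke one.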